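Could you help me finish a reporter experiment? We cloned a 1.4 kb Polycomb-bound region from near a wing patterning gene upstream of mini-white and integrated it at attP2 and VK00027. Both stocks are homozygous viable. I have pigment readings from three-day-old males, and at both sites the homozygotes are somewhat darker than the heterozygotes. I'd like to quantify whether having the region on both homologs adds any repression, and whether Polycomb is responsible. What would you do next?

First, make two more lines by putting your vector, minus the 1.4 kb region, into attP2 and VK00027. Your darker homozygotes are compatible with pairing-sensitive silencing (PSS), because unopposed mini-white can gain anywhere from about twofold to around tenfold on becoming homozygous. That range rests on little evidence and varies with position, so each site needs its own measurement. For now, PSS is undetermined.

When the stocks are ready, raise test and empty lines together and collect three-day-old heterozygous and homozygous males. Make several independent extracts per genotype, each from 30 to 50 heads so that pale samples remain measurable.

Analyze the sites separately. Call the test means T1 and T2 for one and two copies, and the empty vector means E1 and E2. The repression indices are E1/T1 and E2/T2. Above 1, your region represses, and below 1, it activates.

The number you want is the PSS score, (T1/T2)/(E1/E2), with an interval reflecting all four means. To see why, imagine that your line rises 1.5-fold. Assuming a doubling would give an unremarkable 1.3, but a control rising ninefold would make the score 6. Look for scores clearly above 1, and be cautious if any reading approaches the blank. Publish the means and indices too, so readers can see which genotype drives the result.

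To address Polycomb, bring a Polycomb mutation into both the test and empty lines. You expect darkening only with your region present. Take the crosses far enough to obtain transgene homozygotes, since heterozygotes may show nothing.

If the sites disagree, or both are negative, add another with its own empty line, because established elements also fail at some positions. Save motif mutations until you have two sites with strong PSS, and believe the changes seen at both. Finally, frame the result as reporter behavior in adult eyes. It will not establish what the region does at the wing gene.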